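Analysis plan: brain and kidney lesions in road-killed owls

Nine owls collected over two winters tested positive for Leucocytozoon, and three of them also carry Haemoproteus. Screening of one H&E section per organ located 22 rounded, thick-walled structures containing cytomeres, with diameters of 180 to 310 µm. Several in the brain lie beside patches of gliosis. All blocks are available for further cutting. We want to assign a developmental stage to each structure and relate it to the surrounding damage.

Each wall will be tested for vascular origin, using actin labeling together with anatomy, before any stage is assigned. Meronts are usually under 50 µm individually, but many lodged in one vessel can imitate a megalomeront. Staging from the screening slides could thus blame the wrong stage and miss occlusion as a possible cause of damage.

Consecutive 2 µm sections will go to H&E, in situ hybridization and alpha-smooth muscle actin immunohistochemistry. Further levels will be searched for a central body, the much enlarged host nucleus. Coinfected owls will receive separate genus-specific probes, and Haemoproteus structures will be listed apart because their megalomeronts lack this body. Collagen stains will not decide the matter, as they color capsules and vessels alike.

Actin staining will begin with retrieval at 97 °C in pH 6 citrate for 20 minutes and clone 1A4 at 1:500 for 30 minutes. Normal vessels in the same section will guide dilution. Readers will then record whether:

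1. Labeled smooth muscle or pericytes lie in or directly around the wall.
2. Flat to cuboidal host cells line it.
3. Erythrocytes lie inside an intact wall.
4. The structure branches or connects with infected capillaries.
5. The contents form poorly separated, grape-like meronts with their own cytomeres, typically pale outside and dark inside.

Several features must agree between sections, since capsular myofibroblasts and bleeding after rupture can each mislead. Negative endothelial markers will count only if normal vessels stain.

Concordant actin and vascular anatomy will define an "intravascular meront cluster," reported with cluster diameter, occlusion, gliosis and inflammation. A parasite in one enlarged cell with a central body will be a megalomeront. All others will be "large exo-erythrocytic structure, stage undetermined."

These criteria have not been validated, so we will present serial images that let readers check every assignment.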